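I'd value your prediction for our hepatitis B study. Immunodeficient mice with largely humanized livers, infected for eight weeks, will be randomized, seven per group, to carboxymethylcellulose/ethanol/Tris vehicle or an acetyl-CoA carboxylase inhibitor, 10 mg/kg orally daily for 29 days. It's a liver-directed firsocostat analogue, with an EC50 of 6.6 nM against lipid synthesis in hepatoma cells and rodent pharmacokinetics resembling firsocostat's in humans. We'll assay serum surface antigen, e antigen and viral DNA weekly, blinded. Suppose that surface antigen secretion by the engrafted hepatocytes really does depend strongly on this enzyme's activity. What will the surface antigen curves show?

Given strong dependence of surface antigen secretion on acetyl-CoA carboxylase, the prediction turns on whether the enzyme is adequately inhibited in the human hepatocytes.

The first risk is insufficient liver exposure. By rough body-surface scaling, 10 mg/kg in a mouse corresponds to 50 to 60 mg in an adult, above the 20 mg daily dose at which firsocostat inhibits human hepatic lipogenesis. As another rough check, a mouse receives a few hundred nanomoles per dose, and just 1% of that in one to two grams of liver would give micromolar total concentrations, hundreds of times the 6.6 nM EC50. Protein binding reduces that margin, but firsocostat-type compounds are concentrated by hepatic OATP transporters, which engrafted human hepatocytes express. Delivery would have to be far worse than the stated pharmacokinetics suggest to conceal a strong effect.

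A second risk is that enzyme activity recovers between daily doses. Some recovery is plausible, but circulating antigen reflects secretion averaged over time. A flat curve would require inhibition to lapse for most of each day, which is unlikely with this potency and liver targeting. Partial recovery would make the decline shallower without abolishing it.

Serum surface antigen should therefore fall in the treated mice relative to both baseline and vehicle, probably becoming evident within the first one or two weekly samples and remaining suppressed through day 29. The vehicle curve should stay roughly level, or rise somewhat if the infection is still reaching its plateau. The treated curve should approach a lower plateau without reaching clearance, since the drug does not remove cccDNA, and the exact depth cannot be calculated from the lipid-synthesis EC50. The e antigen and viral DNA curves need not fall in parallel, and stable e antigen would support a selective secretion effect over loss of infected hepatocytes.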